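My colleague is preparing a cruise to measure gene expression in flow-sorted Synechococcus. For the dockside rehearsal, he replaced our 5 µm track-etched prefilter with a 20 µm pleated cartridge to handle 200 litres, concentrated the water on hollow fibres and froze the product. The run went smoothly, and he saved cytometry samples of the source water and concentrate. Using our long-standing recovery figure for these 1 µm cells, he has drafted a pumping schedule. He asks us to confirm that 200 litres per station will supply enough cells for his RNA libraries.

Try a 35 µm pleated polypropylene cartridge and measure its recovery before fixing the volume per station. The schedule borrows a yield that belongs to the old membrane. That membrane has discrete holes, whereas cartridge fibres can catch cells far below their rating. With a 20 µm cartridge, pleated or otherwise, he may recover only half to two thirds of the cells. At 35 µm, recovery can return to about the membrane's level.

His saved samples will give a first estimate of overall loss. To locate it and settle the schedule, he should proceed as follows.

1. Pump culture diluted in seawater medium through the whole rig at cruise flow, with replicate runs for each cartridge and the old membrane.
2. Count by flow cytometry, and divide the cells recovered by the cells supplied, taking each as concentration × volume.
3. Divide cartridge recovery by membrane recovery to separate prefilter loss from concentrator loss. Accept a value close to one, and otherwise go coarser.
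4. Confirm with natural water at full volume before stocking up, since a loaded filter may behave differently. The evidence for 35 µm is narrow and may not hold for his brand.
5. Calculate litres required as cells needed / (cells per litre × measured recovery × fraction retained through thawing and sorting).

Simply pumping longer is a poor remedy, because the cells should be flash-frozen within about 20 minutes of starting. He should concentrate on a 0.2 µm hollow-fibre unit behind a bubble trap, and let the sorter remove the extra plankton that the coarse cartridge admits.

He also needs an unprocessed control. Even prompt handling can shift roughly a tenth of genes more than twofold, lowering photosynthesis and nitrogen transcripts and raising chaperone transcripts. Quick sorting into tubes chilled with dry ice should add little further change.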